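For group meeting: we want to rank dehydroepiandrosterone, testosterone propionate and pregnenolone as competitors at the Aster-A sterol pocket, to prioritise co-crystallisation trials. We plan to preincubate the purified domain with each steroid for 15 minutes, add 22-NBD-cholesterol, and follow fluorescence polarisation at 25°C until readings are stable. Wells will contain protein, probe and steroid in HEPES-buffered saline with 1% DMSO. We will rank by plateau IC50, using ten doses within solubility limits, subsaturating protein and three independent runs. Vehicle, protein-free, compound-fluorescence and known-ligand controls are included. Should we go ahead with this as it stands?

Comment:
We only need an order for crystallisation trials, so what matters is whether anything could treat these three steroids differently enough to swap them. Timing is one candidate, because sterols can exchange slowly in a lidded pocket and fifteen minutes may not bring them to equilibrium. But we keep reading after adding probe and use the plateau, so any head start from preincubation should have washed out of the comparison.

Testosterone propionate stands apart as an ester. In serum or lysate we might really be measuring testosterone by the end. Our wells contain a purified domain in HEPES saline at 25°C, with no expected esterase, and spontaneous hydrolysis near neutral pH should be negligible over hours. It and pregnenolone are also less soluble than dehydroepiandrosterone, but our doses stay within solubility limits, and we have no detergent micelles or carrier protein to soak them up unequally. A steroid that cannot reach half displacement while dissolved would simply be a lower priority.

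The probe deserves the most thought. Polarisation tracks the bound fraction most simply when free and bound dye are equally bright, whereas NBD brightens considerably in a hydrophobic pocket. Bound probe will therefore be overrepresented, pushing apparent IC50 values upwards. That would matter if we were reporting binding constants. Here, all three compete against the same probe at the same subsaturating protein concentration, so the distortion is shared and should preserve their order. Probe aggregation or optical interference from a steroid would show in the protein-free and compound-fluorescence wells, and the known ligand tells us whether the signal can be displaced at all.

Displacement cannot promise a crystal or prove a binding pose, but it is a sensible basis for choosing what to try first, and three independent runs will show whether close values are really ties. We can be fairly sure this design will deliver the ranking we need, and we should go ahead with it as it stands.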